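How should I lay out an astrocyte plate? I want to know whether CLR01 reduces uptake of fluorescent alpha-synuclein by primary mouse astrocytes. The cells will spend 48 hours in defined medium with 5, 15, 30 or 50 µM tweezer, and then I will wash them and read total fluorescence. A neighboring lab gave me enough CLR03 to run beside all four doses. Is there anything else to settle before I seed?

Find out how much CLR03 your astrocytes tolerate before you fix its doses. Removing the binding arms does not make a molecule harmless. Serum-free human fibroblasts can lose viability within a day above roughly 17 µM CLR03, although they tolerate 50 µM CLR01. That guidance is thinly supported and comes from a single cell type, so your limit could lie elsewhere.

Run a dilution series of each compound for the full 48 hours, with the medium and seeding density you intend to use. Start below 5 µM and space the points closely from 15 to 50 µM. Measure MTT and nuclear counts, having decided beforehand what passes, for example 90% of vehicle.

On the uptake plate, pair the compounds wherever both pass. Any higher CLR01 dose should be judged against vehicle, with its own viability check. An effect confined to those doses cannot yet be attributed to the cavity.

This matters because wells that have lost astrocytes hold less fluorescence, so CLR03 would appear to block uptake too. If it passes everywhere, keep all four pairs.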